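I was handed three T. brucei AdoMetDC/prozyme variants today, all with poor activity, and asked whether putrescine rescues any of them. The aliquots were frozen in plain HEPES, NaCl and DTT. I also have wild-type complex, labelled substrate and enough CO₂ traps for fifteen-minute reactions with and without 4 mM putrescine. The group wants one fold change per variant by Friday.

A rushed assay could make a rescuable variant look barely responsive, because putrescine seems to act slowly on this enzyme even at 4 mM. I'll therefore cap each variant with and without putrescine, leave both tubes at 37°C for two hours, and only then add substrate and compare blank-corrected rates. Basal activity reportedly survives this unchanged. Evidence for the timing is thin, so I'll sample both tubes between zero and three hours, looking for a stimulated plateau and a stable control. Wild-type complex responds too little to tell me whether waiting matters.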